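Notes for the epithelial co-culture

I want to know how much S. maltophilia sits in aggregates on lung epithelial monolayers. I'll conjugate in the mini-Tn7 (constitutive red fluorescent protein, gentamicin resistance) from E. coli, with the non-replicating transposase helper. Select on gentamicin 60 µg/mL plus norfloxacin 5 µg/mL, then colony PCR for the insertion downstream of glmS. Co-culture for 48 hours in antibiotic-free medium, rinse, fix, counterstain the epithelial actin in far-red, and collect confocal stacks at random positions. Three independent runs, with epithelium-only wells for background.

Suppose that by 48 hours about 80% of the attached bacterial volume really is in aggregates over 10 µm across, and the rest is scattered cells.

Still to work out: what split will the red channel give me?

The red channel reports the true split if aggregated and scattered bacteria are detected with similar efficiency. Anything affecting both equally cancels in the ratio, so the concern is whatever differs between them.

One possibility is loss of the label during 48 hours without antibiotic, especially if aggregates have passed through more divisions. However, mini-Tn7 is copied with the chromosome, and the transposase disappears with the non-replicating helper. There is no plasmid to segregate away, and inactivating mutations are far too rare to take over in a few tens of generations. Even lowering 80% to 70% would require about 40% of the aggregate volume to go dark while every scattered cell stayed bright.

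Aggregate interiors could also have less oxygen for red chromophore maturation. Yet diffusion across tens of micrometres takes around a second or less, maturation needs little oxygen, and the culture is aerated enough to support epithelium. Most protein will have had hours to mature. Large, thick masses might have dimmer cores, but dimmer voxels still count as volume if they exceed the threshold.

The error least certain to cancel is optical. Blur enlarges isolated bacteria, especially axially, while it fills the gaps between bacteria within aggregates. Both volumes are therefore inflated, though not necessarily equally, and a high threshold would instead drop faint single cells. A relative bias of 1.5-fold in either direction would give about 73% or 86%. With stacks sampled finely enough to resolve single cells and a threshold informed by the epithelium-only wells, this should shift the figure modestly without altering the picture.

The red channel should therefore show roughly 80% of attached bacterial volume in aggregates over 10 µm and 20% as scattered cells, give or take perhaps five to ten percentage points from segmentation.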